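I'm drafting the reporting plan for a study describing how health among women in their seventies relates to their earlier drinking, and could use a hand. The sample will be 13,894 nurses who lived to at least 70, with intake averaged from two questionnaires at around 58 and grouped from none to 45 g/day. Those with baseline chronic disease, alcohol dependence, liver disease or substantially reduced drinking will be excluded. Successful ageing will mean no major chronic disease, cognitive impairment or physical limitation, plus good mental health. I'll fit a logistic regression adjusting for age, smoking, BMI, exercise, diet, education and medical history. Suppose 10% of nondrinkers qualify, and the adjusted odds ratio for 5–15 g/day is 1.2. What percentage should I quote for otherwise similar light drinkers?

Quote about 12%, compared with 10% of nondrinkers. The nondrinkers' odds are 10/90, or 0.111. Multiplying by 1.2 gives 0.133, which converts to a probability of 11.8%, or roughly two more successful agers per hundred women.

An odds ratio overstates the risk ratio when an outcome is common, but at a 10% baseline the gap is trivial: the risk ratio here is about 1.18. Including only women who reached 70 would matter if you were estimating the benefit of taking up drinking in midlife. Your aim is to describe women in their seventies, so those survivors are the right population.

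You could write: "Among nurses who lived to at least 70, an estimated 12% of those drinking 5–15 g/day in midlife aged successfully, compared with 10% of otherwise similar nondrinkers (adjusted odds ratio 1.2)." For the final table, obtain the percentages and their confidence intervals by averaging the model's predictions over the nondrinkers' covariates.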